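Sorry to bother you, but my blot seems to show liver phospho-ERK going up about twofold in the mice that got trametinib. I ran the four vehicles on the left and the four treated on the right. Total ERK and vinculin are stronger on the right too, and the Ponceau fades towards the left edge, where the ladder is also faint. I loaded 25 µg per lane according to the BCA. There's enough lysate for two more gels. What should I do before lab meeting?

Rerun it, because this is most likely uneven transfer. The faint ladder and fading Ponceau suggest your vehicle side transferred poorly, and a BCA error wouldn't affect the ladder.

- Calculate phospho-ERK over total ERK for each existing lane. The increase may vanish, though trametinib should lower the ratio.
- Run one gel with vehicle and treated samples alternating and a ladder at each end, keeping the remaining lysate in reserve.
- Use fresh transfer buffer, a fully wetted membrane and a snug, evenly rolled stack. Only probe if the Ponceau is even.

If a clean blot shows no suppression, check the dosing and the time from last dose to harvest. At lab meeting, call this one inconclusive and show the Ponceau.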